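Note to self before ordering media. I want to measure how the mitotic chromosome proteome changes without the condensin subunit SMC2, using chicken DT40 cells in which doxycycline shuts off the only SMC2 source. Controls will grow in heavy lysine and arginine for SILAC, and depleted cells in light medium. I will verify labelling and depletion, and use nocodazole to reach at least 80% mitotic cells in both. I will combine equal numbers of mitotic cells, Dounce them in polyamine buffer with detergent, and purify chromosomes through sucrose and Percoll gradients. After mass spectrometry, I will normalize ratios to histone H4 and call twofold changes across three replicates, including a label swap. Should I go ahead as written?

The result I would read as independence from SMC2 is a ratio near one, so I need to ask what else could produce it. Incomplete depletion could, but I am verifying that. Labelling artefacts are covered by the incorporation check and swap. Unequal mitotic enrichment should be modest with both cultures above 80%, and purification will reduce its effect further.

Mixing the cells early looks like a strength because both populations get identical handling. But from the moment I Dounce, both sets of chromosomes sit in a shared pool of heavy and light soluble proteins. Core histones largely stay put, whereas many other chromosome proteins, as I know from general chromatin biology, bind and leave within seconds or minutes. A protein lost from depleted chromosomes would still be present in the light cytosol and could replace its heavy counterpart on control chromosomes. Its ratio would drift towards one even though its binding depended entirely on condensin. Cold polyamine buffer may slow this, but I cannot assume that it stops it.

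Would anything warn me? Exchange would recur in every replicate and survive the label swap. H4 would look fine. SMC2 would look convincingly depleted because there is almost no light SMC2 to exchange. All my checks could pass while real dependencies disappeared below the twofold cutoff.

Condensin-depleted chromosomes are also fragile and may be recovered less well. H4 normalization handles that for stably bound proteins. However, if light chromosome recovery halved, a freely exchanging protein with a raw ratio of one would appear twofold enriched. Shared lysate could therefore create gains as well as hide losses.

Separate purification adds preparation noise, but replicates reveal noise, whereas they cannot reveal this bias. I am fairly sure some proteins would exchange, though I do not know how many would cross my cutoff.

I will order the media but change the mixing step. I will lyse and purify the two populations separately, side by side, and combine equal amounts of chromosomes, measured by DNA, only after denaturing them.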